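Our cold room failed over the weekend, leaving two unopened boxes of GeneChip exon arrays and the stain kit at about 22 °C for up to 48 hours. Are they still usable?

Very likely, yes. Both are meant to be stored at 2 to 8 °C, but the DNA probes on sealed arrays are chemically stable, and two days at 22 °C is unlikely to harm them. The stain kit is the more sensitive item because it contains streptavidin phycoerythrin and antibody, though these generally tolerate a weekend at room temperature in the dark.

Move everything to a working refrigerator, without freezing it, and mark the boxes. Check the temperature log for a higher peak, and look for damp packaging or cloudy reagents. Send Thermo Fisher the lot numbers and exposure details, since they can advise on stability and you may need that for an insurance claim.

Before committing precious samples, run one array with the exposed stains, ideally using a saved hybridization cocktail that worked before. Compare overall signal, background, the bioB, bioC, bioD and cre controls, and the positive versus negative control AUC with the earlier run. Look at raw intensities, because normalization can hide dim staining. If they are in your usual range, use the rest. If signal is weak, repeat with fresh stains before giving up on the much more expensive arrays.

For an ongoing study, spread the exposed arrays evenly across experimental groups and record which they are, so that any small effect cannot masquerade as biology.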